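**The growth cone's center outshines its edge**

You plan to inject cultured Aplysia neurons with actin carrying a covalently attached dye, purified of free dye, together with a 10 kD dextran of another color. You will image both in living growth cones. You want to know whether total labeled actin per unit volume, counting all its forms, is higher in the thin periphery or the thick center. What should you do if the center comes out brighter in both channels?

Divide the actin image by the dextran image. A thick region puts more cytoplasm under each pixel, so it can look brighter even when its concentration is lower. Dextran reports the accessible volume and lets you correct for that.

More work is needed when fluorescent DNase I staining is read as a map of soluble actin monomer. In cultured Aplysia growth cones, extracting live cells with detergent takes away most of that stain from the periphery and less from the center, and a volume correction cannot remove the uneven remainder.

Your dye, however, is attached to the actin itself, and you are counting every form. There is no separate probe to bind the wrong target, and any labeled actin held in the center belongs in your total. The ordinary ratio answers your question without an extraction control.

1. Choose exposures that keep the center below saturation and the periphery clearly above background in both channels.
2. Capture the two channels simultaneously or in quick succession, so that the edge does not move between them.
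3. Apply your usual corrections for illumination and channel alignment, then subtract the background measured in a nearby cell-free area.
4. Outline the cone in the dextran image. Leave out pixels near background, since dividing by very small values produces false bright spots.
5. Draw the central and peripheral regions from a transmitted-light image, and divide mean actin intensity by mean dextran intensity within each.
6. Divide the peripheral ratio by the central ratio for every cone, and summarize the values by neuron.

A value above one means that the periphery holds more labeled actin per accessible volume. Report it as the relative concentration of total labeled actin, and carry on with the experiment.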